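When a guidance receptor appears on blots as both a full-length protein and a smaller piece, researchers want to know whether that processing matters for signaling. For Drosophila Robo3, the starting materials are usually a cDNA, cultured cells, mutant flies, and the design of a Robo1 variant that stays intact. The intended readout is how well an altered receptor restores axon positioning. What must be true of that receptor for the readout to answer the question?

Axon positioning depends on receptor reaching the surface, binding Slit, and possibly being cut. To attribute a defect to cutting, a mutation must reduce it while preserving the other two.

The Robo1 design, which substitutes Frazzled's first FNIII domains for the native ones, does not meet this condition in Robo3. Cultured cells cleave the chimera as usual. Meanwhile RPTP69d, which normally increases surface Robo3, no longer detectably binds or assists it. Weak signaling could then mimic a need for shedding. Each requirement must instead be established in turn.

1. Because a paralog cannot tell you where the cut lies, map it. Put different tags on Robo3's ends, blot cells and medium, and size deglycosylated fragments against truncation standards. Test the paralog's protease with inhibitors and knockdown.
2. Because large replacements can disrupt binding, make several small deletions or equal-length substitutions at the site. Retain native FNIII domains where possible. Take care near the membrane, since RPTP69d appears to bind through its own transmembrane or juxtamembrane region.
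3. Because the cytoplasmic tag marks both cut and uncut molecules, calculate cut/(cut + uncut) at similar expression. Require a clear decrease from wild type, with less ectodomain in the medium.
4. Because resistance says nothing about partners, test co-immunoprecipitation with Slit and RPTP69d. Use the Frazzled chimera as the RPTP69d-negative control.
5. Because a receptor can reach the surface yet escape regulation, measure biotinylated surface receptor divided by input, with and without added RPTP69d. Require the increase seen with wild type.
6. Because neurons may process the protein differently, recheck cleavage in neural tissue after making flies from candidates that pass every test.

These steps are reasoned proposals. The evidence is limited to one chimera in culture and identifies neither site nor protease. If your screen cannot separate resistance from lost binding, the phenotype cannot be credited solely to shedding.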